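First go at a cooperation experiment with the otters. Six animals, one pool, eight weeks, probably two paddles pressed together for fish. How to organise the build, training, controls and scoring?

I'd use the two paddles, train each otter alone, then test pairs with one partner delayed. Otters often rush in together, so waiting for the partner is your best evidence that they understand the task.

Spend weeks one and two building and habituating, with ethics approval in place. Bolt two HDPE paddles at the poolside, about two metres apart so one animal can't work both. Use sealed magnetic switches and a microcontroller to log presses and sound a tone when both are down together. Keep cables and fasteners out of reach, since otters dismantle things. Drop fish from the daily ration down a chute at each paddle so nobody can monopolise it.

In weeks three and four, shape solo pressing with a one second hold, aiming for 80% success over two sessions. Run 10 to 15 trials once or twice daily. In weeks five and six, form three pairs that feed peacefully together, gate off the others, and tighten the allowed gap between presses from three seconds to actual overlap.

Use the last two weeks for controls, mixed among ordinary trials so pressing doesn't extinguish. Release the partner 5, 10 or 20 seconds late, and include trials with no partner. Aim for about 20 delayed and 10 absent trials per otter, and keep the person feeding out of sight.

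Film everything and score success, time between presses, and whether the first otter withholds pressing until its partner arrives. Compare press rates with the partner present and absent, because constant hammering also earns fish. Report each animal separately, and have a second person score 20% of the videos.

If you can't separate them, run open group sessions and record who works with whom, which shows partner choice but gives weaker controls. If the electronics are a nuisance, try a loose string platform, where pulling alone unthreads the rope.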